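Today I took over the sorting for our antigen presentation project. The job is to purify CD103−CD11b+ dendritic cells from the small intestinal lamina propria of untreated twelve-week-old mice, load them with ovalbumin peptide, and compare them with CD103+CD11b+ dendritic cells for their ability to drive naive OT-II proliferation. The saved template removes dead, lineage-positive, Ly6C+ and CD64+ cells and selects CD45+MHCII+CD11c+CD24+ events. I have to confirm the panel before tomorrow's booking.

The thing to settle is whether CD64 exclusion removes macrophages well enough in this tissue. I remember that it falls short in mouse colon, where something like 30% of the CD103−CD11b+ gate expresses CD14. That fraction combines CD26+ dendritic cells with CD26− macrophages that show no CD64, F4/80, CD88 or CX3CR1. For a colon sort I would plot CD14 against CD26 and keep both CD26+ populations, since discarding everything CD14+ would cost me real dendritic cells.

Our cells come from the small intestine of adult mice at steady state, where both of those CD14+ populations are essentially missing. The reason for the extra markers does not apply, and I can confirm the template as it stands.

Tomorrow I will use the saved exclusions, split the CD11c+CD24+ cells by CD103 and CD11b, and collect the two subsets. After a routine purity check, I will plate equal numbers with the same peptide dose and the same number of T cells, including wells without peptide. I will report both subsets as dendritic cells.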